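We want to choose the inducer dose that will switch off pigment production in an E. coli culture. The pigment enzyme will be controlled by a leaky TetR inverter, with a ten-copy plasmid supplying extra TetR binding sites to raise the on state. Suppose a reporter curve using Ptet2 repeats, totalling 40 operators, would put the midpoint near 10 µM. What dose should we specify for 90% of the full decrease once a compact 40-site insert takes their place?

The dose follows from the midpoint, so first consider what sets it.

1. Inducer raises total TetR, which is divided between free and bound protein. Neglecting the few sites at the output promoter, and assuming independent sites at equilibrium, T = R + SR/(D + R). Here T is total TetR, R is free TetR, D is an effective dissociation constant and S is the number of decoy sites, all expressed per cell.

2. S equals repeats × operators per repeat × plasmid copy number, or about 400 for either insert. Output falls when R becomes large enough, so more sequestration means more inducer is needed.

3. Reusing 10 µM requires a further assumption, that equal S gives an equal effect across designs. This fails: bare operators change output more than intact promoters at the same count. Transcription initiation, spacing or flanking DNA could be responsible, and the balance above supplies no fixed conversion factor.

4. The curve must therefore come from the insert you will use. Build bare arrays of 10, 20, 40 and 80 operators, with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator. Measure them beside the empty backbone under production conditions.

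5. Fit f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), where I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Take no K from a nearly flat curve, which a few hundred operators per plasmid can produce.

6. A 90% decrease through the range leaves Kⁿ/(Kⁿ + Iⁿ) = 0.1. Hence Iⁿ = 9Kⁿ and I = K × 9^(1/n). For n = 2, the dose is 3K.

The dose scales directly with K, which strong decoys can raise tenfold or more. Choose the shortest array with an adequate on state, confirm its length by digest after passaging, and specify the dose from its own K and n.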